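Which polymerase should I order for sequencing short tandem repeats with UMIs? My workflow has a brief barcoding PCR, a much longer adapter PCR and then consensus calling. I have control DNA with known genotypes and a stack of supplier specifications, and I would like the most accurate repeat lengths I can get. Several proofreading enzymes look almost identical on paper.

Most people buy on fidelity, but that describes substitutions and does not reliably predict stutter from slippage. Even Phusion Hot Start II and SuperFi II, both proofreaders with DNA-binding domains, can differ roughly twofold.

Choose the barcoding enzyme first, starting with Phusion. Those few cycles can outweigh the adapter PCR even in raw reads, and consensus keeps the relative gap because early slips can dominate families. The evidence is narrow, so test candidates on your controls with one adapter enzyme. Compare n−1 reads divided by all assigned reads per locus, before and after consensus.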